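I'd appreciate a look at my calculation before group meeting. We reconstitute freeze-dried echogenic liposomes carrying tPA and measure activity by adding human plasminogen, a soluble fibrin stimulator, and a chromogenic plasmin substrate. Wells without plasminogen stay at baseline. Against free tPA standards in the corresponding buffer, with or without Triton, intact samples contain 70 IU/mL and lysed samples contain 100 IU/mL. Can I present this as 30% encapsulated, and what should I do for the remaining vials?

Yes, 100 × (100 − 70)/100 gives 30%, and that calculation suits your assay.

Comparing intact with lysed samples goes wrong when tPA is read directly with a small peptide that reaches enclosed enzyme. That enzyme then gets counted as external, and you would need to measure protection from PAI-1. Labs report differing degrees of such access, so it needs checking in any direct peptide assay.

Your signal, however, depends on plasminogen, a large protein from which enclosed tPA is shielded. The flat wells without plasminogen show that direct cleavage of the color reagent contributes nothing appreciable. Your intact reading therefore reflects exposed enzyme, while lysis reveals the total.

For each remaining vial, split the suspension, lyse one portion, and read both within the range of their matching standards. Keep the Triton-matched curve and the plasminogen-free wells, checking that the latter stay flat. Calculate 100 × (lysed − intact)/lysed, then give the mean and spread across vials. On your slide, define encapsulated tPA as active enzyme that is inaccessible to plasminogen until lysis.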